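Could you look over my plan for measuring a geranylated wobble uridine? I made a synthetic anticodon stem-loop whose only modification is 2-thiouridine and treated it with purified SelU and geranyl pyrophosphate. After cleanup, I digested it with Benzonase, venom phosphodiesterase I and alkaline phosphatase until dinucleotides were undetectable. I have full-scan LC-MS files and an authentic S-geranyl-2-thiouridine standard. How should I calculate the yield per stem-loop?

Your standard curve will do the job. These enzymes can cause an undercount with relatives such as mnm5ges2U, part of which emerges as an unidentified product 154 Da heavier even as the dinucleotide disappears. Your substrate has no C5 side chain, however, and that product has not been seen for plain geranylated 2-thiouridine, although the evidence is qualitative. Integrate the free nucleoside, match its retention time to the standard, and read its amount from the curve. Correct for dilution and divide by the moles of stem-loop digested to get your yield.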